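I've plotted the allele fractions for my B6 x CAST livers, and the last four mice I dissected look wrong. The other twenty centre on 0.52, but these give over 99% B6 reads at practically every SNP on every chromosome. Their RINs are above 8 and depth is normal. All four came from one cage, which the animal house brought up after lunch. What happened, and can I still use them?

Those four are almost certainly pure B6, probably from the wrong cage or a mistaken mating. An afternoon dissection could shift expression, but it couldn't erase CAST alleles across the genome.

Check the cage card, ear marks and breeding records. Coat colour is the quickest clue, since F1s are agouti and B6 are black. Confirm by genotyping leftover tissue at three or four strain-specific markers alongside a known F1. If it is heterozygous, look for swapped libraries or files, and re-extract if necessary.

If they are B6, drop them from the allelic analysis and don't pool them with F1s for total expression. They do make useful controls for flagging SNPs that give false CAST calls. Carry on with the twenty, replacing these only if a group is left short, and tell the animal house today.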